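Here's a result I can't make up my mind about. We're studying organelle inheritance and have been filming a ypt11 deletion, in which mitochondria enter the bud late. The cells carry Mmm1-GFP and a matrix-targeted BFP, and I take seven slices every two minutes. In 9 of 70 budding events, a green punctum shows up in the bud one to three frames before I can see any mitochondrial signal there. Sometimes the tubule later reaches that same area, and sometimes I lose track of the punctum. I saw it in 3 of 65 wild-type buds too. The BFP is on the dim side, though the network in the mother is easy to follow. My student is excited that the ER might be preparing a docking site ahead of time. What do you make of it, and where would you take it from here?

My bet is that these are Mmm1 clusters rather than contacts. Mmm1 is an ER protein and, when tagged, can form puncta away from mitochondria without its ERMES partners. Whether they are aggregates or have a function is unknown. Your dim BFP could also be missing a thin mitochondrial tip. And 9/70 versus 3/65 isn't a convincing difference (p is about 0.13).

1. Inspect raw slices at high contrast for faint tubules or ones leaving the stack, and check mothers for stray puncta.
2. Add tagged Mdm34 or Mdm12. Its presence suggests an ordinary contact, while its absence suggests Mmm1 clustering alone.
3. Repeat with a bright outer membrane marker such as Tom70-mScarlet, covering the whole bud every 20 to 30 seconds to catch brief visits and retractions.

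I'd entertain docking if those lone puncta capture arriving tubules more often than random spots in the same bud region do, scored blind, and then acquire the second subunit.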